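A cytometrist would naturally assume that more green cells at higher drug doses means more reporter expression. Yet the inhibitor trans-Ned 19 can itself add green signal, pushing negative cells over the threshold. Any extra light that follows the treatment can imitate a convincing biological response.

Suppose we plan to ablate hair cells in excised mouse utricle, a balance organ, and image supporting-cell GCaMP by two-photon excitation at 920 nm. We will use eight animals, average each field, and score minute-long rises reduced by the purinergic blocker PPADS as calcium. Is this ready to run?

Again, the intervention might change other light in the reporter's channel.

| Part | Cytometry | Utricle |
|---|---|---|
| Intervention | Drug | Lesion |
| Extra light | Compound | Possibly tissue |
| False reassurance | Dose response | Timing and blockade |
| Error | Excess positives | Overstated calcium |

In the cochlea, damaged epithelium can brighten without indicator, also for about a minute and also less under PPADS. Neither criterion therefore establishes calcium. Whether the utricle does this needs checking.

Add indicator-negative littermates, matching age, region, depth, power, gain and lesion, with and without PPADS. Use several, because unlike an added compound's glow, the cochlear signal is intermittent. Accept responses that follow expressing cells and clearly exceed the negative tissue's ΔF.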